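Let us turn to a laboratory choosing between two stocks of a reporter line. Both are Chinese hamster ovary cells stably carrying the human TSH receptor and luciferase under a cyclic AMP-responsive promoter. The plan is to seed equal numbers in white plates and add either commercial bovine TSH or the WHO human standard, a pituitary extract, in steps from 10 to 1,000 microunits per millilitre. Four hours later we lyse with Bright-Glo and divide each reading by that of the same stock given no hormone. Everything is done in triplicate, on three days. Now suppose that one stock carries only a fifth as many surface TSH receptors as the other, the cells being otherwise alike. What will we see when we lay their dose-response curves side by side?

We begin with what produces the light. Occupied receptors stimulate cyclic AMP production, which drives luciferase expression. At a given TSH concentration, about the same fraction of receptors is occupied in both stocks, so the poorer stock has about a fifth as many signalling. It needs more hormone to reach the same output. Because the pathway amplifies its input and eventually saturates, it may nevertheless approach the same ceiling if it still has receptors to spare.

Since these hormones come from pituitary tissue, we might wonder whether other proteins in them could light up the reporter and mask the difference. They would need their own route to cyclic AMP, yet CHO cells lack functional receptors for the likeliest contaminants, LH and FSH. LH can stimulate the TSH receptor weakly, but even our top dose is only roughly nanomolar TSH, leaving any contaminating LH far below the concentration required. We can safely credit the response to TSH.

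Dividing by the untreated reading starts both curves at one. The TSH receptor has some activity without hormone, so the richer stock may have a higher baseline, which would make its advantage in fold induction smaller than its advantage in raw light. Bovine TSH is generally more potent than human TSH at the human receptor, but that applies to both stocks alike.

With either preparation, then, we should see the stock with fewer receptors rise later and lie below the other over the rising part of the curve. At low doses it will need roughly five times as much hormone for the same added light. Towards 1,000 microunits per millilitre, the gap will narrow if the reporter is saturating and persist if it is not. The stock with more receptors will give us the more sensitive assay.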